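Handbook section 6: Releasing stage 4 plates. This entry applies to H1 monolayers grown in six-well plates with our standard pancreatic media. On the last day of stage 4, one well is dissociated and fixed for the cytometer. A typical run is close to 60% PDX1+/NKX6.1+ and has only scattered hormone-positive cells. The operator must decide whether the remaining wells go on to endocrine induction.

Most people would release plates on those numbers, but such cultures can still fail.

1. Include CDX2 in the same tube, because without BMP blockade, intestinal genes can be active within apparently good progenitors.
2. Divide triple-positive events by PDX1+/NKX6.1+ events, since CDX2 elsewhere also occurs in productive wells.
3. When the ratio is high, trial 50 ng/mL Noggin during stages 2–4 of the next run, which may restore yield.
4. Approve changes only on C-peptide/NKX6.1 staining after induction. The evidence is slim, and LDN193189 in stage 2 alone reduces CDX2 without improving output.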